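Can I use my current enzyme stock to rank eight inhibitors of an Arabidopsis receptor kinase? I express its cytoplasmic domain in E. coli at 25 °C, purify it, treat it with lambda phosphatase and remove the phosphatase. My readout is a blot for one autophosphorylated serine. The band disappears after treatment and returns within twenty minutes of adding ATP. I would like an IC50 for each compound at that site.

Yes, use that stock. Special preparation is needed when a site is phosphorylated only during folding, so that stripped, mature enzyme cannot restore it. DYRK1A Ser97 behaves that way and calls for a Y319E or Y319D mutant expressed at about 6 °C. Your band returns with ATP, which shows that your mature kinase performs the very reaction you want to inhibit.

Run a short time course and choose a point at which the signal is still rising linearly. Preincubate the stripped enzyme with a dilution series of each compound, keeping DMSO equal in all tubes. Start every reaction with the same ATP concentration, and include vehicle and no-ATP controls on each gel.

Blot for the phosphoserine and total kinase, staying within the linear range of detection. Calculate relative activity as (compound − no ATP)/(vehicle − no ATP), then fit a four-parameter logistic curve to obtain each IC50. Report the ATP concentration with your ranking, since ATP-competitive compounds look weaker as it rises.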